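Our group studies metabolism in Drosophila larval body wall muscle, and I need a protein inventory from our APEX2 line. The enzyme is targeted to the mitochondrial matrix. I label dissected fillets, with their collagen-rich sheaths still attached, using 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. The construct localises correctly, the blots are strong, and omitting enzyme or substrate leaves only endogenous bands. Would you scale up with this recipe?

Your enzyme is enclosed by the inner mitochondrial membrane, in a space densely packed with protein targets. Its radicals are consumed there and do not readily cross that membrane. Substrate needs reducing when surplus radicals can escape a bait's surroundings and label extracellular matrix micrometres away, as can happen at an open epithelial surface. Your collagen sheaths are not exposed in that way.

I would keep the standard recipe. Take the routine image confirming that biotin overlaps the mitochondria, then collect replicates and controls for enrichment and mass spectrometry.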